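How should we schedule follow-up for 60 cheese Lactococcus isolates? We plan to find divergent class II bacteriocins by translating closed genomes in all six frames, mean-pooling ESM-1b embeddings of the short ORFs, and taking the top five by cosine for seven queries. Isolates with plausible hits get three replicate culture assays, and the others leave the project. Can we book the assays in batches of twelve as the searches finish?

**Best answer:** Most people would worry about a gene caller skipping tiny genes, but your six-frame translation takes care of that.

What concerns me is that a permanent decision rests on one way of measuring closeness in a very large pool. When a measure leaves out useful information, unrelated items can outrank real ones, and repeating the search with the same measure can repeat the miss.

Cosine leaves out vector length, which may help to separate family members from background ORFs, though nobody has established that as the cause. With microcins, cosine can miss a real member with every query. If your peptides behave similarly, you would drop good isolates, and no amount of replication on the survivors would recover them. That is a suspicion for Lactococcus, and results differ between labs.

Put a control ahead of the bookings. Choose genomes with known bacteriocins, keep their entire ORF sets, and exclude self-matches. A few hundred decoys can conceal the problem. Compare cosine with Manhattan distance, the sum of absolute coordinate differences, on unscaled vectors. Euclidean distance is also suitable, provided you don't normalize to unit length, which reproduces the cosine order.

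Adopt a metric that returns known members within the top five, and run all 60 genomes with it. Only then fill your batches, and release no isolate on an unvalidated cosine result.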